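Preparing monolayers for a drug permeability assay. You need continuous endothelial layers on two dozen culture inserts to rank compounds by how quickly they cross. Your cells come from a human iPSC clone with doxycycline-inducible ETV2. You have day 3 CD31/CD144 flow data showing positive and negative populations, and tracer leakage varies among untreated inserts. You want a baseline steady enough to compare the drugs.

**Likely cause.** Unconverted cells can interrupt the monolayer, and their abundance depends heavily on the induction medium. Removing pluripotency factors is not enough. LaSR may deliver only about one endothelial cell in three, whereas mTeSR gives around eight in ten and plain DMEM/F12 more than nine in ten. Loading extra cells onto inserts simply carries the same mixture forward.

**Remedy.**

1. Read your formulations. Insulin reduces purity during induction and is found in Advanced DMEM/F12, Essential 6, ITS, N-2 and standard B-27. Other factors also matter, as mTeSR contains insulin too.
2. Plate dissociated stem cells on Matrigel in mTeSR with ROCK inhibitor at 100,000–300,000 cells/cm². They should nearly fill the well a day later.
3. Feed for three days with plain DMEM/F12 whose sole addition is 1 µg/mL doxycycline. Accept the thinning that follows.
4. Measure the double-positive fraction on day 3, aiming for about 95% or better. Cells should form uniform cobblestones without colony-like aggregates.
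5. Transfer to collagen IV at about 30,000 cells/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is now acceptable. Plan on roughly four times your stem cell input by day 5. Serum-containing EGM2 tends to give fewer, slightly less pure cells.
6. Verify acetylated LDL uptake, cord formation and TNF-α induction of ICAM1. Then seed inserts and retest leakage, since purity alone does not guarantee a barrier.

**If the problem persists.** Rule out medium and density before investigating silencing. If LaSR is mandatory, sort the cells. Pooled or low-copy lines may convert less completely.

**Check locally.** This advice rests on a small number of high-copy clones, and results vary among laboratories. Compare it with your current medium at three densities within the range, scoring purity and yield per input cell. Do not assume it carries over to mRNA delivery, other transcription factors or mesoderm-first protocols.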